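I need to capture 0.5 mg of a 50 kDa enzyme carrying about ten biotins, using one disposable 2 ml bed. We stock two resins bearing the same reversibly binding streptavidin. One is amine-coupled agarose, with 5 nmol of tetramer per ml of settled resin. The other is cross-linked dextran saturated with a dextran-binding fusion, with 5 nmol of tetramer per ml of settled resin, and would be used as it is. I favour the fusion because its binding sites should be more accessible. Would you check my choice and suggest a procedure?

The usual approach is to pick the oriented ligand because random amine coupling blocks or damages some sites, and its flaw is that it ignores how much ligand the beads hold. That matters when a bulky fusion saturates its support at a much lower molar density than chemical coupling reaches. Here both resins carry 5 nmol of tetramer per ml, so there is no density penalty. Efficiency decides the matter, and you should go ahead with the fusion.

1. Estimate capacity in mg/ml as density × usable sites × efficiency × target kDa ÷ 1,000. Allow two sites per tetramer, since a bound enzyme probably obstructs the neighbouring pocket. With a starting efficiency of 0.75, the fusion gives 5 × 2 × 0.75 × 50 ÷ 1,000, or 0.375 mg/ml. The agarose, at an efficiency of 0.5, gives 0.25 mg/ml.

2. Multiply by the bed volume and keep to 80% of saturation. The fusion column should accept about 0.6 mg, which covers your sample. The agarose would accept about 0.4 mg. You are using the fusion resin fully saturated, so no correction for partial loading is needed.

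3. Pack 2 ml of settled fusion resin and equilibrate it in binding buffer. Make sure that free biotin left from labelling has been removed, since it would compete for the pockets.

4. If you can spare the enzyme, overload a small test bed and allow 30 minutes of contact. Subtract the protein in the flow-through and washes from the input. The assumed efficiencies have little evidence behind them, and this gives you a value for your own target.

5. Apply the sample for the same contact time, wash, and elute with biotin. Measure the eluate, because binding does not guarantee recovery.

Fusion resins can hold singly biotinylated proteins too weakly, but your enzyme's multiple biotins make that unlikely to trouble you.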